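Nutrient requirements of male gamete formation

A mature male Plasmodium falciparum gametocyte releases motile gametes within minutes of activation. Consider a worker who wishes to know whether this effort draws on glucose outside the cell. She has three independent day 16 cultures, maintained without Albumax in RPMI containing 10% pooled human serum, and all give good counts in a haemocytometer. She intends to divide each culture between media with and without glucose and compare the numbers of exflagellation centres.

The serum is the detail that matters, because it supplies both glucose and, apparently, an unidentified component that makes exflagellation dependable. Leaving it at 10% conceals the glucose requirement. Omitting it makes even the glucose-fed control inconsistent. Reducing it to 0.1% preserves full activity with glucose while permitting none without.

The residual sugar can be estimated as follows:

background ≈ serum fraction × serum glucose + culture glucose × rⁿ

Here r is the fraction of medium left after each of n washes. Serum containing 5 mM glucose contributes 5 µM at 0.1%, whereas half-maximal exflagellation takes about 100 µM.

Add 20 µL serum to 20 mL buffered glucose-free RPMI, divide it, and supplement one portion with 2 g/L glucose. Wash each sample briefly three times at 37°C in its own medium. Activate in that medium at room temperature with 100 µM xanthurenic acid. After 20 minutes, count centres relative to a same-culture control with glucose and 10% serum.

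The evidence for 0.1% is narrow, so titrate each new serum pool with and without glucose.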